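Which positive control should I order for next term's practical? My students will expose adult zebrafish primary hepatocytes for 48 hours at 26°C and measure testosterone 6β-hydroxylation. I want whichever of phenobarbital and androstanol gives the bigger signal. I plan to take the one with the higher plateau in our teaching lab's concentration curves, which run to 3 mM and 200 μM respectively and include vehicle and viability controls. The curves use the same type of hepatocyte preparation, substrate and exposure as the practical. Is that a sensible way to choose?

A maximal response describes the cells and the readout in which it was measured. Trouble can start when someone carries it over to another system. A zebrafish pregnane X receptor reporter in human HepG2 cells, for instance, puts androstanol above phenobarbital, although phenobarbital gives about twice the maximal testosterone 6β-hydroxylation in zebrafish hepatocytes. Switching substrate can also reorder inducers, and a phenobarbital series that ends at 100 μM misses most of the response.

Your curves already come from the cells your students will use, with testosterone as the substrate and the same 48-hour exposure. They also go high enough for both compounds. Their plateaus therefore measure exactly the thing you want to be large in the practical, and you can compare them directly.

So yes, your plan is sensible, and it needs no further experiment. Order the compound with the higher plateau, choose a concentration on that plateau at which your viability readings are good, and have each group run it beside a vehicle well.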